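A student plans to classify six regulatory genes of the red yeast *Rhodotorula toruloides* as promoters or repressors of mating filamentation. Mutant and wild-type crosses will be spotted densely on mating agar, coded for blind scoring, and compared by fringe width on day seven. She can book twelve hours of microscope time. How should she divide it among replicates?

Every replicate in this design is read once, long after the process begins. Early differences can close or invert over such an interval, and replication cannot restore them. Serotonin in a rat's lesioned cortex, for instance, can return to normal within months, after which no number of animals will reveal the original loss.

The day-seven fringe is the student's equivalent of that terminal assay. If a fast-starting mutant is overtaken, extra spots will only make her more confident of the wrong classification.

In *Cryptococcus neoformans*, a cross without a repressor can produce filaments by 8 hours but eventually have less fringe than wild type. Not all laboratories find this, and she must check whether it applies to her yeast. She should spend about three hours piloting dilutions on agar-coated slides and timing wild-type onset. The rest should cover three sessions, one just before that onset and two later, with perhaps three independent, count-matched crosses per strain. Each gene should be classified by onset and by filaments per microcolony in the sparse interior.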